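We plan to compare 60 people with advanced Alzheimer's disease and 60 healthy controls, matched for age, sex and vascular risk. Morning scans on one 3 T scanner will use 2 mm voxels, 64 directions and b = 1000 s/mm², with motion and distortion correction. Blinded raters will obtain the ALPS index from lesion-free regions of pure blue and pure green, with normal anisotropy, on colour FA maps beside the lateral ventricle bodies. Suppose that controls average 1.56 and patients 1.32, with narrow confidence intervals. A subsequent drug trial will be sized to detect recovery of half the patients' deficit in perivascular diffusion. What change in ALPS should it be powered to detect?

The tempting figure is 0.12, half the gap between 1.56 and 1.32. That assumes the gap is perivascular, so I need to see whether perivascular water could produce it.

ALPS divides left–right diffusivity in the projection and association fibres by diffusivity along the other axis perpendicular to each tract. With a typical denominator of about 0.45 × 10⁻³ mm²/s, a gap of 0.24 corresponds to roughly 0.11 × 10⁻³ mm²/s in the numerator.

I would guess that perivascular spaces occupy about 1% of normal-looking white matter, or 2–3% of the signal given their longer T2. At b = 1000, freely diffusing fluid keeps about 5% of its signal, while tissue in this direction keeps about half. Switching all that fluid from free diffusion to complete immobility would lower the measured diffusivity by around 0.04–0.06 × 10⁻³ mm²/s. Even that impossible extreme explains only about half the gap. Merely lowering its diffusivity to that of tissue gives about 0.02–0.03 × 10⁻³, or 0.05 in ALPS. Slow flow adds little, since a few micrometres per second moves water well under a micrometre during encoding, against more than ten by diffusion.

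What else is large enough? Matching, motion correction and blinding deal with the obvious demographic and measurement biases. Tissue, however, supplies nearly all the signal. Crossing fibres, fanning and axonal loss can all change the difference between the two radial diffusivities, and advanced Alzheimer's brings both degeneration and ventricular enlargement. Pure colour and normal FA do not exclude this, because they constrain the principal direction and overall anisotropy while leaving the second and third eigenvalues free to differ. Narrow intervals only establish that the gap is precise.

My volume fraction is rough, but it would have to be several times larger to rescue the interpretation. Most of the 0.24 probably reflects white matter structure, and these data cannot supply an ALPS target for half the perivascular deficit. Powering for 0.12 risks missing a drug that works perfectly well, so I would size the trial on a separately validated measure of perivascular transport.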